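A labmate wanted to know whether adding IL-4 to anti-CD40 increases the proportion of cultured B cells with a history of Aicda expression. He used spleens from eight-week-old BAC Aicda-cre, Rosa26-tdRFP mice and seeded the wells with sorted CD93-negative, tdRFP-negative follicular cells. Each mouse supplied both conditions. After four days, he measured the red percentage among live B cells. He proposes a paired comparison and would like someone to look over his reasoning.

A cell turns red when Cre removes the reporter's stop cassette, and all its descendants inherit that change. The color therefore records Aicda-driven Cre activity without dating it. In a young mouse with this driver and a sensitive reporter, recombination during B-cell development can account for most red mature cells, even after transitional cells are excluded. Reports of that background are mixed, so anyone counting memory directly from spleen should check labeling in their own transitional cells.

His wells, however, were seeded with mature cells sorted as tdRFP-negative. Cells marked during development were removed at that point, and the cultures contain no precursors to replace them. New red cells can reasonably be attributed to recombination in culture.

His analysis should go ahead as proposed. He should gate live singlet B cells, calculate the red percentage in each condition and compare the conditions within each mouse. No transitional-cell correction or memory markers are needed. The percentage includes the offspring of labeled cells, which suits his question about expression history.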